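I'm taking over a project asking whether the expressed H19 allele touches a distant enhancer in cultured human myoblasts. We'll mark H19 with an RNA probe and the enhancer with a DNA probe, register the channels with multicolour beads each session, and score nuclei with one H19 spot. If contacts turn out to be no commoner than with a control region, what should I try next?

Colour misalignment is the obvious suspect, but the bead registration takes care of it.

What bothers me is that one partner is seen directly and the other only through a molecule it releases. A marker that stays visible after leaving home misreports its owner's whereabouts. Natural killer cells, for instance, pick up CD3 protein from activated T cells they touch and are then misclassified in the cytometer.

If H19 RNA gathers away from its gene, the allele could be touching the enhancer while my spot sits elsewhere, and I'd discard a real interaction. Most single H19 spots are displaced in fetal pig muscle, probably by migration. I don't know whether human myoblasts behave likewise.

Before trying another enhancer, then, I'd test whether spot and gene coincide, since without that I have measured only RNA-to-enhancer distances. I'd develop the RNA signal with tyramide, denature, and add an H19 DNA probe in a third colour. In nuclei with both alleles visible, I'd look for spots consistently within about 1 µm of one. If they are, I'll rescore contacts from that DNA signal. If many aren't, I'll seek a validated transcript from a tightly linked imprinted gene.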